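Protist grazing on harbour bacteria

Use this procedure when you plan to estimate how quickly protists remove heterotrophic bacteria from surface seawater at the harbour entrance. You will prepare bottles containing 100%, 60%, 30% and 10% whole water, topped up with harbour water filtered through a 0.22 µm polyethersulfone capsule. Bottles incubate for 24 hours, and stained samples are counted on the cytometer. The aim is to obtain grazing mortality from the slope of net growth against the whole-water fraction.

The diluent comes through 0.22 µm polyethersulfone, which lets about a tenth of the heterotrophic prokaryotes through, favouring small-celled taxa. Starting counts inferred from dilution alone would inflate growth most in the dilute bottles, steepening the slope and exaggerating grazing.

1. Count whole water, fresh filtrate and a cell-free blank for each batch, because passage varies among membrane materials. Use identical settings that capture small, dim cells.

2. Calculate f as blank-corrected filtrate over blank-corrected whole water. Treat it as negligible if the filtrate is no higher than the blank, and assume 0.12 if you have no counts.

3. Plan with N₀ = N × [D + (1 − D) × f], where N is whole-water abundance and D its fraction. Expect the 10% bottle to start at about double its nominal density.

4. Always incubate filtrate alone as well, since passing cells may multiply.

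5. Count every bottle at time zero and at the end, so that carryover is not scored as growth. Do not subtract the filtrate, whose cells are real.

6. Regress ln(Nₜ/N₀)/t on D using the measured counts, and report the negative of the slope as grazing mortality.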